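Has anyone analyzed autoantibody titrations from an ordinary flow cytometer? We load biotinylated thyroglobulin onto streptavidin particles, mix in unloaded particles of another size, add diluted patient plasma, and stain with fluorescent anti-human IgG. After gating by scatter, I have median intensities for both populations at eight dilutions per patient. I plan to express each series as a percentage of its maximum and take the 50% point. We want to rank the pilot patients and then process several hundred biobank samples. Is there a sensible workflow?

Look at the curves before you convert anything to percentages. On antigen-coated particles, different plasmas can flatten at heights that are orders of magnitude apart. Setting every maximum to 100% erases that difference, so a dim sample can receive the same 50% point as a very bright one. An individually fitted EC50 has the same weakness. I would proceed as follows.

1. Overlay the pilot curves in their original intensity units, acquired at fixed detector settings. Cover weak through strong patients. Eight fourfold steps beginning at 1/25 make a suitable series.
2. See where they flatten. If they reach one height and are merely displaced sideways, your midpoint plan is fine. If the heights vary widely, keep that information and do not fit a common maximum. A patient's curve going flat does not show that the assay has run out of range.
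3. Subtract the unloaded-particle median from the loaded-particle median in each tube. Integrate this difference against log dilution with the trapezoid rule, keeping the endpoints identical for all patients.
4. Compute a one-tube score, log(loaded median / unloaded median). Pick a dilution with nearly maximal signal and tight replicates. Try 1/100 first, because stronger plasma can be noisier and can suppress signal through a prozone effect. Go more dilute if bright patients pile up at the same particle or detector limit.
5. Include a titrated positive pool in every run, so that you can follow drift and calibrate against a reference standard.
6. Measure the pilot samples with an independent quantitative anti-thyroglobulin assay. Compare it with the area, the one-tube score and the midpoint by Spearman correlation, and plot each comparison to spot compression among high samples. Support for these readouts comes from a narrow range of conditions, so your cytometer needs its own check.

If the one-tube score ranks patients as well as the area does, run the biobank at that dilution. Treat the values as semiquantitative.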